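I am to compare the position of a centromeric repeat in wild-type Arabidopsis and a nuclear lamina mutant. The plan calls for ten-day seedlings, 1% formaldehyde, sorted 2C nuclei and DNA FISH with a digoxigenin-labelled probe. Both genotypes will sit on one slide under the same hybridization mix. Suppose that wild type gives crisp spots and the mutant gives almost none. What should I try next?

Most people would blame the probe, but a mix that lights up wild type on the same slide is working.

What bothers me is that I would be detecting a target by binding, after crosslinking two samples that may be packed differently. A probe reports only the sites it can reach, so the sample with more covered sites seems to hold less. Aggregated proteins with lipid anchors do something similar: some fail to enter a detergent phase and look unanchored until they are unfolded, probably because the lipid is buried.

My repeat could likewise be present but hidden, and I would wrongly call it lost or dispersed. In Marchantia lacking the lamin-like protein NMCP, fixation that suits wild type can erase a repeat's signal, and 0.1% formaldehyde restores it, probably by easing denaturation or probe entry. For Arabidopsis, this is only a suspicion.

I will first probe mutant chromosome spreads fixed in 3:1 ethanol and acetic acid, where a signal would rule out loss of the target. Then I will fix both genotypes at 0.1%, 0.3% and 1%, holding time and temperature constant. I will measure positions at one concentration that gives intact DAPI outlines and high, comparable detection in both.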